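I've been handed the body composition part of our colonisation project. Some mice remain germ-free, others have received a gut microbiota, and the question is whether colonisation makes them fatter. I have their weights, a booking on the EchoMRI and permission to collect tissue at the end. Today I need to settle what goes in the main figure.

What else differs inside these animals? The germ-free caecum is huge, and the scanner may call some of its contents fat, differently in every mouse. That could mask a gain after colonisation. I can't repair it by subtracting caecal weight, which leaves the fat number unchanged, or by rescanning without the organ, which can drive up readings in normally colonised mice. My figure will show dissected interscapular brown, inguinal and visceral fat in grams. I'll remove the caeca first, then hand coded carcasses to someone else to dissect using consistent landmarks.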